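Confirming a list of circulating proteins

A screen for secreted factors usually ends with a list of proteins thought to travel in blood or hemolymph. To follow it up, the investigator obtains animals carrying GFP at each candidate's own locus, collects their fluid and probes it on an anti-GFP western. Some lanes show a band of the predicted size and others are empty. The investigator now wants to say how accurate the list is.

First measure how often the blot misses real circulating proteins, because it can miss half or more. One abundant control cannot reveal this. Process at least five comparably tagged, established circulating proteins alongside the candidates, spanning their abundance, size and processing. If k of n appear, sensitivity is k/n and the false-negative rate is 1 − k/n. Judge the candidates' detection rate against k/n, remembering that small panels give rough estimates. Similar rates are compatible with a good list. Each empty lane remains inconclusive, even when the gene is highly transcribed.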